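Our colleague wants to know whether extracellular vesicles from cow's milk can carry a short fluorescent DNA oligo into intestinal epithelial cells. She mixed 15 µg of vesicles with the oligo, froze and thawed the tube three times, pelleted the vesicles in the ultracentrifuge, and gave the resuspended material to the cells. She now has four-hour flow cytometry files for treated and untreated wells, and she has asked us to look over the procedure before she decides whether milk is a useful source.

Dim cells would not rule milk out. With so little material, one ultracentrifugation after loading can remove nearly all the vesicle-associated signal, and she never checked recovery. She should repeat the loading and put the entire unwashed mixture on the cells. Control wells need the same total oligo and buffer, in the same final volume, without vesicles. Subtracting their fluorescence from that of the vesicle wells estimates the vesicle-dependent signal. Evidence for the loss is limited and may not extend to milk, so she should compare bead-captured fluorescence before and after spinning if she wants to keep that step.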